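Why would heart tissue that still releases cells stop giving good harvests? The protease used to collect them probably also removes the dish's fibronectin, and serum-free medium supplies no replacement, so new cells can't spread. A recovery step has removed something delicate, and the shortfall looks natural.

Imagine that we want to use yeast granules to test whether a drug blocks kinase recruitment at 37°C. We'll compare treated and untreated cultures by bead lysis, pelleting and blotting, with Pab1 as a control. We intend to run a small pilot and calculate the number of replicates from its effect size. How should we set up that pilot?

Our recovery step is lysis, and the vulnerable layer is whatever clings lightly to the granules. If the kinase comes off even in untreated samples, the drug will seem to do nothing, and we'll calculate an enormous experiment or abandon it. A dish can be recoated afterwards, but our association needs protecting in advance.

Mild-stress recruits can disappear from native pellets that retain Pab1, probably because they bind weakly. Give the pilot a crosslinked arm: after stress, use 1% formaldehyde for an hour in ice water, then 0.1 M glycine. Since evidence for the rescue is sparse, confirm that untreated, heated cells show enrichment over fixed unstressed ones, with Pyk1 soluble. Then calculate replicates from that arm.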